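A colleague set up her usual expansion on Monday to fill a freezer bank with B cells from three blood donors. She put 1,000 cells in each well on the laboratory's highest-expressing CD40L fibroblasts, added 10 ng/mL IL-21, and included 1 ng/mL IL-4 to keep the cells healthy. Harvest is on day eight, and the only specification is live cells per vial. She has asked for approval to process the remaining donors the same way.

The next batch should receive 10 ng/mL IL-21 alone. Her IL-4 dose looks harmless, but in this type of culture it is enough to reduce both survival and cell recovery, and strong CD40L makes the damage worse. Without IL-4, her present feeders should be fine. Only a need for IgE would justify keeping it here, and then abundant low-expressing feeders should give a better first week.

Evidence across feeder lines and donors is limited, so she should split the next few samples into replicate wells with and without IL-4, then compare viability and absolute live counts at harvest.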